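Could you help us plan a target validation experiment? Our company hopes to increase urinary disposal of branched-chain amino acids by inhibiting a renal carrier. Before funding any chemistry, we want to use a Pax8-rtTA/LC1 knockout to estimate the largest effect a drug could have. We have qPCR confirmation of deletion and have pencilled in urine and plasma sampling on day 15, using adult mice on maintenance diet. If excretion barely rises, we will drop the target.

Postpone that decision until week five. Long-lived tubular cells can keep a carrier for weeks without its mRNA, so day 15 might mimic weak inhibition and make you discard a good target.

Dose age-matched knockouts and littermate controls with 2 mg/mL doxycycline in 2% sucrose through days 0–10, boosting on days 28–30. By day 28, put half of each genotype on 40% casein and half on isocaloric 18% casein. Maintenance diet alone may leave enough unused capacity to hide the effect.

Use days 32–34 for metabolic cage training, with 16 hours of food from lights-off. Sample urine on days 35–36, then blood and kidneys. Quantify every amino acid, as partner exchangers can broaden the losses even while plasma looks normal.

Accept a negative result only if cortical protein is about 90% depleted. Blot cortex and medulla membranes separately, and compute 1 − knockout/control from normalized signals.

Support for this timing comes from just one carrier, so check yours at weeks two, four and five, and keep a later date available.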